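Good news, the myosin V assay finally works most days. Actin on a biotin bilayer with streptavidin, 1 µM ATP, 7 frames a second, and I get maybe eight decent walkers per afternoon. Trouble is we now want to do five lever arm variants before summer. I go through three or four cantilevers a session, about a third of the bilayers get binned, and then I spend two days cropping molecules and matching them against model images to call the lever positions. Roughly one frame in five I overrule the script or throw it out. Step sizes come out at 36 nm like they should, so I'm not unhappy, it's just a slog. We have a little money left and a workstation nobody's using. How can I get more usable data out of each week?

I'd tackle the two days of analysis first, because getting that down to half a day buys you another imaging session or two each week. The assay itself sounds healthy, so keep the imaging conditions.

1. Automate cropping on the spare workstation. Flatten, correct drift, trace the actin, subtract each movie's median image to find walkers, and rotate the crops to a common walking direction. Run it overnight, and cap development at a week or two.

2. Measure lever angles directly, by locating each head and fitting a short line along its neck. This should transfer between variants more easily than model images. If it struggles, train a small network on your corrected calls, testing on held-out sessions and each new variant.

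3. Review only doubtful frames, using single keypresses, plus a random 5% with the variant hidden. Leave mid-step blurs unassigned, and don't build 36 nm steps into the rules, since the variants may differ.

4. Spend the money on cantilevers and fresh lipid. If yours have electron-beam-deposited carbon tips, ask about plasma etching and regrowing them in a local SEM. Note why each one dies, because fouling calls for more thorough rinsing and spinning down the protein, while blunting calls for a gentler approach.

5. Prepare three bilayer stages in parallel in a humid box, so a bad one costs minutes. Use single-use lipid aliquots, sonicate just before use, and never let the surface dry. Check each with a worn tip before committing myosin and a good one.

6. Screen all five variants now by gliding assay or TIRF. Short levers may give shorter runs, which you'll want to know before booking afternoons. Spinning with actin and ATP just before use removes dead heads.

Finally, subsample your existing data to see how many walkers you need. If it's 30 per variant, that's about 20 good afternoons, or seven weeks at three a week. Budget ten to cover bad days and wild-type controls.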